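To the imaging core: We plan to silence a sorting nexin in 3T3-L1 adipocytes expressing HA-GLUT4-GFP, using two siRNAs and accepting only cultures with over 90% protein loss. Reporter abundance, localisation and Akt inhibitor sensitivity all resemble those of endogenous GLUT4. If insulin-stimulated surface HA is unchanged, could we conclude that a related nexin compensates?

Reply: Failed silencing is the usual objection, and your protein threshold covers that.

However, you would be explaining an absence of effect using an indicator never shown to detect this class of effect. Passing other tests leaves that ability open, so a blank may describe only the indicator. Your checks didn't involve depletion, and you could end up chasing a compensating nexin that doesn't exist.

Tagged GLUT4 can satisfy all your checks and remain nearly indifferent to knockdowns that change endogenous GLUT4. The cause is unknown, and your construct may or may not share the problem. You could conclude only that the reporter was unaffected.

Before invoking redundancy, bring us the same knockdown in parental adipocytes for surface and total GLUT4 staining. To qualify the reporter, add about ten regulators, such as Rab10, Stx6 and Vps45, in both lines. We'll co-stain transferrin receptor and regress the responses between lines. GLUT4 should give a slope near one, within replicate scatter. If it is flat while the receptor's is near one, stay with parental cells.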